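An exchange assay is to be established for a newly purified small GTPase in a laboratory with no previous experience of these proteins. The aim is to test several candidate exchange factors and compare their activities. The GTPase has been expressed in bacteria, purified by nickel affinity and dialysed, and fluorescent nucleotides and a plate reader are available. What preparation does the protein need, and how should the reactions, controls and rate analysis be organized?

Preload the GTPase with mant-GDP, then follow the fluorescence decrease as excess unlabelled nucleotide replaces it. The protein normally retains bacterial GDP or GTP through dialysis, so loading requires EDTA.

- Gel filter into 20 mM HEPES pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 1 mM DTT. Avoid storing it without magnesium or nucleotide, as it may aggregate.
- Incubate 50 µM protein with 1 mM mant-GDP and 5 mM EDTA for 60 minutes at 20°C in the dark. Add MgCl2 to 20 mM, desalt into buffer containing 5 mM MgCl2, and freeze aliquots.
- Use 0.5 to 1 µM GTPase with 200 µM GTP in black nonbinding plates at 25°C, exciting at 360 nm and reading at 440 nm. Record a baseline, add the candidate (initially 10 nM to 2 µM), and read every 15 seconds for 30 to 60 minutes.
- Run triplicates, including candidate storage buffer for intrinsic exchange, 10 mM EDTA for complete release, candidate alone for background, and ideally a known exchange factor.

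Fit single exponentials, fixing the plateau from the EDTA control for slow curves. Plot the observed rate against candidate concentration and compare the linear slopes, which estimate kcat/Km.

Try the EDTA control first, since a rapid drop confirms loading. Before rejecting a candidate, consider autoinhibition and test its isolated catalytic domain.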